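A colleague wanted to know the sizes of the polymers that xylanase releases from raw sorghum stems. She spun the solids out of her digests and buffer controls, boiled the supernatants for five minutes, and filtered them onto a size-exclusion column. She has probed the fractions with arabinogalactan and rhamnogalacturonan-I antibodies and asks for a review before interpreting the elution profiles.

Boiling before injection is customary, but it can remove much of the signal she wants to trace. These glycans probably precipitate with attached proteins, in which case spinning first offers no protection. She should ice fresh digests for 5 minutes, centrifuge them (4,000 × g, 15 minutes, 4 °C), and pass them through low-binding 0.2 µm filters. Snap-frozen portions can wait at −80 °C for a cold column run. Because the evidence is sparse, she should compare replicate heated and unheated buffer controls, and boil only if their profiles agree.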